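A hasty reader would decide that SMAD1/5 signalling which survives the inhibitor LDN-193189 doesn't need the inhibited receptor. Actually, the drug only partly blocks this response to the growth factor TGF-β, possibly because the receptor still assists a neighbour.

I also read that bacteria missing a sugar-supplying enzyme still leak potassium when given colicin N, which needs that surface sugar. Possibly a little receptor suffices. Both times, a reduction gets mistaken for a removal.

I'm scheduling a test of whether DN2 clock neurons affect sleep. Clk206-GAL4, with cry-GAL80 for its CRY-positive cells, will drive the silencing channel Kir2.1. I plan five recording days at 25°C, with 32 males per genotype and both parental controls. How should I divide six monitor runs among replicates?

My cell specificity also depends on an assumed removal. GAL80 is the drug, and leftover GAL4 is the surviving signal. Effects of other neurons could be attributed to DN2s, and replication would only repeat the error.

GAL80 can fail across groups that express its namesake gene. This combination leaves s-LNvs and DN1as labelled, probably through unequal protein levels, so I suspect they would make Kir2.1 too.

Before booking anything, I'll stain brains expressing tagged Kir2.1 for the tag, PER and PDF, keeping every parental cell type a candidate until it proves negative. I'll distinguish DN2 fibres by excluding the known s-LNv and DN1a arbors. Then I'll give three runs to this genotype and three to an independent, narrower driver, checked the same way.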